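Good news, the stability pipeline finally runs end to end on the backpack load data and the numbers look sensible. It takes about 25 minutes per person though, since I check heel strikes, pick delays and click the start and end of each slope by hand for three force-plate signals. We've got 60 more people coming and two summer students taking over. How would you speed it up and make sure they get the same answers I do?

I'd replace all three manual decisions with fixed rules in one batch script, leaving the students to review flagged trials. That should take a few minutes per person.

Detect heel strikes from filtered vertical force on each belt at about 20 to 50 N, with a minimum contact time of 200 ms. With a single plate, use the fore-aft COP transitions. Flag strides more than 20% from the trial median. Use the same stride count throughout, say 150, resampled to an average of 100 points per stride.

Fix one delay per signal at the median of your existing picks, and keep the embedding dimension constant. Automatic delays from the first mutual information minimum make a useful sensitivity check, but add trial-to-trial noise.

Clicking slopes by hand risks bias when you know the condition, but one window is unlikely to suit all three signals. Vertical force tends to bend within a stride, mediolateral COP by about two, and fore-aft COP later. Run each curve to its plateau and fit between the first crossings of 10% and 90% of the rise from starting value to maximum. This isn't proven more reliable than fixed windows, so check it at every load, and fix a window per signal if a slow climb dominates. Also save the conventional 0 to 0.5 stride fit.

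Validate on about ten people you've already done. Expect small shifts, but differences should be well below the load effect and unrelated to load. Then freeze the code and settings and rerun everyone, including your originals.

Have the script save one page per person showing events, curves and fits. Give both students the same five people, including a messy one, and compare answers before they start. Save corrections to a file the script reads, and spot-check one in ten.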